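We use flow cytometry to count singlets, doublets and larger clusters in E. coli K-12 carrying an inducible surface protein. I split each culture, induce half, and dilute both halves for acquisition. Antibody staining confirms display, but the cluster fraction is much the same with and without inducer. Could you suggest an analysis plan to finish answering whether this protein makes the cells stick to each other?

Every event you counted came from a dilute, flowing suspension. As in a settling assay, attachments that need close packing may never have formed, and changing gates cannot recover them. Add a measurement of release from a pellet.

Bring late exponential induced and uninduced cultures to OD600 0.5 in medium, including empty-vector cultures treated likewise. Centrifuge 5 mL in identical 15 mL tubes (about 3,200 × g, 5 minutes, 4 °C). Skip your usual resuspension, which would erase the signal. With pellet and supernatant untouched, start rolling at 33 rpm at room temperature. Measure OD600 in three 100 µL top samples at 0, 30, 45, 60, 90 and 120 minutes, then resuspend to verify comparable totals.

Obtain trapezoidal areas under the curves from three or more independent experiments and apply one-way ANOVA with Tukey's test. A decrease specific to expression suggests cohesion, although packing or tube adhesion could also explain it. Support for these settings is narrow, so check that your controls disperse across several readings.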